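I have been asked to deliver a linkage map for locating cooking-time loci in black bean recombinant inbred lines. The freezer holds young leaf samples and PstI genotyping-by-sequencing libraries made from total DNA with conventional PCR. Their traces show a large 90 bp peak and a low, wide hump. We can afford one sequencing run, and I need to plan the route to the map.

My map needs loci scored consistently across lines, so library quality comes first. I could call the peak dimer and cut it away, but that would not restore library amplification lost to competition. With common bean and PstI, its likeliest source is mitochondrial DNA, seemingly through partial annealing of the Illumina primers.

The product's structure is unknown, so I will check its source using nuclear, mitochondrial, chloroplast, total and lambda DNA and water. A positive lambda or water reaction sends me to the reagents. If only mitochondrial and total DNA are positive, I will rebuild the libraries.

I will release organelle DNA from frozen leaf powder in 100 mM Tris-HCl (pH 8) with 0.5% Triton X-100, 50 mM NaCl and 1% beta-mercaptoethanol, then extract only the nuclei collected at 200 g for 10 minutes.

With primers suited to 72°C annealing, I will program 95°C for 2 minutes, around 24 cycles alternating 20 seconds at 95°C with 20 seconds at 72°C, and a closing 5 minutes at 72°C.

Once the peak recedes and the hump remains, I can gel-select 200 to 500 bp, sequence, call markers and map.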